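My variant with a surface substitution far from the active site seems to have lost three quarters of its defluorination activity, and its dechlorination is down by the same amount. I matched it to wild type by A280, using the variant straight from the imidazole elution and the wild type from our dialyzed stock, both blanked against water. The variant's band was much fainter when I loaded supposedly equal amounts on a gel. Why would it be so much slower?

It probably isn't slower. You most likely put about a quarter as much variant into the assay as you thought. Imidazole elution buffer can absorb appreciably at 280 nm, largely through impurities, and a water blank counts that absorbance as protein. Your dialyzed wild type has no such contribution. The faint band independently shows that there was less variant, and having less enzyme explains why both activities fell by the same factor.

The quickest check is to read the elution buffer against water, ideally using the same batch. If it accounts for about three quarters of the variant's reading at the same dilution, you have your explanation. If it accounts for much less, scan the sample from 240 to 340 nm. An A260/A280 ratio well above 0.6 after buffer subtraction suggests nucleic acid, while a raised baseline at 320 to 340 nm suggests aggregates. Either would also inflate the concentration.

For the repeat, desalt or dialyze the variant into the wild type's buffer, which also removes any effect of imidazole or salt on the assay. Spin both proteins for ten minutes at top speed in a cold microcentrifuge, then measure the supernatants against that buffer. Recalculate the extinction coefficient if the substitution involves tryptophan or tyrosine. Confirm that 1 to 2 micrograms of each gives matching bands, and measure initial rates side by side at two or three enzyme concentrations.

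If you want an answer today, run a Bradford assay on both samples, since it tolerates imidazole well, and use your wild type as the standard. You can also run the variant beside full, half, quarter and eighth loads of wild type on a gel. Either lets you roughly correct the rates you already have.

I expect the corrected activities to be close to wild type. If a gap remains, compare melting temperatures and test a fresh preparation before attributing it to the substitution.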